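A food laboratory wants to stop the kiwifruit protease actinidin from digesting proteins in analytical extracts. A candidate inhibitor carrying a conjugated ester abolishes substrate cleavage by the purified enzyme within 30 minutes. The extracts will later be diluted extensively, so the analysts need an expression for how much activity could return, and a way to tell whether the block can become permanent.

Suppose binding quickly saturates the enzyme, giving a dissociable complex C that becomes permanently bonded with rate constant k. Both forms are inactive, so flattened progress curves cannot reveal k. Since dC/dt = −kC, the fraction recoverable by dilution after preincubation time T is R ≈ exp(−kT). When kT is small, even an inactivator looks reversible.

Therefore dilute 100-fold after 1 and 12 hours, measuring R as the final rate over that of equally aged, inhibitor-free enzyme. Then k ≈ ln(R₁/R₁₂)/11 per hour. Substantial, constant R supports reversibility over that interval, whereas R approaching zero suggests slow inactivation. Further time points test the assumed exponential.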